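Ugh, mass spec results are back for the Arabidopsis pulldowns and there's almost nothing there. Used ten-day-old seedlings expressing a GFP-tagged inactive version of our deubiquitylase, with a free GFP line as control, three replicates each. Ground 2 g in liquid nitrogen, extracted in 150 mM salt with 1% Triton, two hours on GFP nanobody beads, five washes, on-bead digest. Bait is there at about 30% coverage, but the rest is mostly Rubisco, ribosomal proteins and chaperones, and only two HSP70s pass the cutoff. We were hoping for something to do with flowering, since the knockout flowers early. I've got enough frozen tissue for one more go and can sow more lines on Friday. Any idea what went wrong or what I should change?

Most likely the pulldown worked, but transient partners were lost during two hours in 1% Triton and five washes. Your list is typical background, and 30% coverage suggests reasonable, if modest, bait recovery. I'd save the frozen tissue until you've piloted changes on fresh seedlings.

These are the causes I'd consider, in order:

- The partners washed off. Use 0.2% NP-40, bind for 45 minutes and wash three times quickly. For fresh seedlings, also try vacuum infiltrating 1% formaldehyde for 10 to 15 minutes, then quenching with 125 mM glycine.
- The targets were too scarce. Many flowering regulators are nuclear, unstable and present only at certain times of day. If your GFP signal is nuclear, enrich nuclei from 5 to 10 g and treat with Benzonase, which releases chromatin proteins while the enrichment removes most Rubisco. Try 50 µM MG132 for three hours before harvest.
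- The bait is a poor trap. A Cys-to-Ala mutant can lose a substrate that the active enzyme pulls down, probably because it fills up with free ubiquitin, which the wild type or a Cys-to-Arg version can avoid. The HSP70s could indicate misfolding, but are common with overexpressed baits.

To tell these apart, check localisation by confocal, then blot input, pellet, unbound and bead fractions for GFP and ubiquitin. Bait in the pellet means poor extraction, while abundant free ubiquitin on the beads (bands at about 8 and 17 kDa) suggests a clogged trap. If both look fine, use the frozen tissue with the gentler protocol.

On Friday, sow the inactive line, free GFP, the knockout, untransformed wild type and a tagged active line if you have one, allowing four replicates. Score each bait against free GFP separately, and keep proteins found only with the active enzyme as candidate substrates. Check that the active fusion rescues early flowering, since otherwise the tag may be interfering. Measuring FLC, FT and CO by qPCR in the knockout will guide the harvest: low FLC points towards chromatin regulators, while high FT with normal FLC favours sampling late in a long day.

If that still gives nothing, move to TurboID or compare diGly peptides between knockout and wild type.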